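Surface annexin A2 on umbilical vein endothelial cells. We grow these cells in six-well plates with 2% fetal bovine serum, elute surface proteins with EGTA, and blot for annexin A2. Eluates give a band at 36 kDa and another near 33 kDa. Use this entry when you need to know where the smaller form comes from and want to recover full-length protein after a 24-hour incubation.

1. Prepare wells with no inhibitor, 30 µM fresh chymostatin, 0.66 µM α2-antiplasmin, and both. The 33 kDa form can come mainly from a chymotrypsin-like activity, probably in serum, while plasmin makes a nearly identical fragment. Blocking either leaves the other cutting.
2. Duplicate the set with cells first stripped in 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. Plasmin's contribution is clearer after stripping.
3. Include inhibitors from the start of incubation, because they cannot repair clipped protein.
4. Elute, resolve 30–36 kDa well, and use a C-terminal antibody, since clipping removes the N-terminus. Run stripped-cell lysate as the full-length reference.
5. Compare position and sharpness as well as intensity. A shifted or sharpened fragment suggests a second protease. Accept only very faint signal below 36 kDa.
6. Blot the medium too, because plasmin inhibition can increase release of membrane-bound annexin A2.

The evidence is qualitative and comes from one endothelial line, so repeat these controls with each new serum lot.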